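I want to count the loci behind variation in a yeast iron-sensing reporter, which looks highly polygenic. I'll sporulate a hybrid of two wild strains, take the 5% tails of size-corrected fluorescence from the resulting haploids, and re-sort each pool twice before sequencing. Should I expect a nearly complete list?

Most people would worry about mapping cell size by accident, but your correction addresses that. I'd look instead at what you are selecting, which is bundles of neighbouring alleles. A bundle's response can conceal those of its members. In lipid labelling, for instance, a supplement can restore one lipid class but not another, and their sum understates the rescue.

Your bundles may even contain alleles pulling opposite ways. An equal and opposite pair with 5% recombination should show only a tenth of its effect, so your list could fall well short.

Unselected intercrossing can reveal more loci and place them better, probably by splitting such pairs. Add two rounds of bulk random mating and sporulation, with large populations, before any sorting. The benefit varies between labs, so keep a one-meiosis sample and compare reproducible peaks at a matched false discovery rate. If time is tight, sacrifice the re-sorts, which mainly reinforce signals already uncovered.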